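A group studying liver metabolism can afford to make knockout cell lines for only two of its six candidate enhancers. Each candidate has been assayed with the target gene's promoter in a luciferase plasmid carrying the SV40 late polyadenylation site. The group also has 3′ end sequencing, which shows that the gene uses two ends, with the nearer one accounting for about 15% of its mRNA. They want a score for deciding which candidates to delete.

The usual score is fold activation in the existing vector, but this can discard an enhancer that acts on 3′ end processing. To see why, consider how the light arises.

A transcript must be made, then cleaved and polyadenylated. Normalized activity is therefore approximately k × T × p, where T is the transcription rate, p is the fraction processed, and k covers stability and translation. Let an enhancer multiply T by t. At SV40, p is already near 1, so activities without and with the enhancer are:

A = kT and B = kTt.

Thus B/A = t, which says nothing about processing.

A short isoform below roughly 30% across cell types suggests a weak proximal site, where p has room to rise by a factor f. Locate that site in the sequencing data. Keeping the native promoter, replace SV40 entirely with about 100 base pairs containing the site and its upstream and downstream elements. A whole UTR would alter k. The new pair gives:

C = kTp and D = kTtpf.

It follows that C/A = p, D/B = pf, and f = (D/B)/(C/A). Net output changes by D/C = tf. Transfect equimolar amounts and shortlist candidates by D/C, with t and f alongside, since a drop in B alone raises f without adding output.

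Next, test the assumptions. Transfect linearized plasmids, treat the RNA with DNase, and reverse transcribe with random primers. The qPCR signal downstream of the site divided by that within luciferase should fall if cleavage improves. Use actinomycin D and 5′ RACE to verify unchanged stability and start site.

Finally, assay the knockouts by northern blot or long-isoform to total mRNA ratio, including conditions that activate the enhancer's transcription factors. In the genome, transcripts that skip the proximal site can end distally, so total mRNA and protein may barely move. Direct evidence for such enhancers is sparse, and f must be measured for each candidate.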